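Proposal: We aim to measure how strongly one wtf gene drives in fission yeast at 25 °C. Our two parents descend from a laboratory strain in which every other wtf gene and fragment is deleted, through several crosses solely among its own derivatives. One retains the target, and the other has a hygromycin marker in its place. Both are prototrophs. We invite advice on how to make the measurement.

Review: The applicants rely on an established lineage to supply a neutral background. Such material can bring activity of its own, much as a bacterially produced substrate can already bear phosphate, probably from its host, before any kinase is added. In most wtf work I would ask about this, because a paralog can copy part of the driver during routine crosses, become an antidote and pull transmission toward 50%.

However, that conversion needs a paralog to receive the sequence, and these parents have none. The standard method is appropriate. Mate the strains at 25 °C, germinate several hundred spores from independent crosses without selection, and replica-plate onto hygromycin. Take the sensitive fraction as the driver's transmission, and compare it with 50%.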